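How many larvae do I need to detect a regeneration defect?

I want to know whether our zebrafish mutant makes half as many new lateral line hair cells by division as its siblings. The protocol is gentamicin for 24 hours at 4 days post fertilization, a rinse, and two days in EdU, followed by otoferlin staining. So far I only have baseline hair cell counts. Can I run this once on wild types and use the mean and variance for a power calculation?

Put the EdU in with the gentamicin before you collect those pilot numbers. Division peaks roughly 12 to 21 hours after acute hair cell injury, so many precursors have probably copied their DNA before your rinse. Their daughters would stay unlabeled, and you could end up sizing the experiment around ordinary growth.

Incubate for 24 hours in 200 µM gentamicin plus 500 µM EdU, with EdU-only siblings alongside. Fix some of each at washout, and give the remainder 48 hours in plain medium. Count cells positive for both EdU and otoferlin in matched neuromasts, and average within each larva.

Check that damage raises this count and that total hair cells rebound from washout. Then estimate larvae per genotype as about 16 × (SD/difference)², for 80% power at a two-sided 5% level. Use the between-larva SD, and take half the damage-induced increase as your difference.

The evidence against labeling after washout is only qualitative, so add a pilot dish on your original schedule if you want to see how much it misses.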